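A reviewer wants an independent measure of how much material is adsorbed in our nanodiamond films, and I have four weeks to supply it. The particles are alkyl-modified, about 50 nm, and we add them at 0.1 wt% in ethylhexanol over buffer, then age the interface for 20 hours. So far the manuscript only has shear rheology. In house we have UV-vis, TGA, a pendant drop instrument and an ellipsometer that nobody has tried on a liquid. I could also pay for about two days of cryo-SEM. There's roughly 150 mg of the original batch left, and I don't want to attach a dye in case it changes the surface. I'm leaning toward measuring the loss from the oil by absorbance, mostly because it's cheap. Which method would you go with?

I'd try ellipsometry first and book the cryo-SEM for week three. Absorbance is probably too insensitive under your conditions. A close-packed layer of 50 nm diamond is about 10 micrograms per square centimetre, while each millilitre of your oil holds about 830 micrograms. With oil 1 cm deep, a monolayer removes only about 1%, which settling, wall losses or aggregation could easily swamp. TGA has the same subtraction problem, and pendant drop tension doesn't give adsorbed mass.

Check settling this week too. Water entering ethylhexanol may make charged particles aggregate and sink onto the interface, inflating both the apparent adsorbed amount and your modulus. Yours may be unaffected, so follow haze and supernatant absorbance for 20 hours in dry oil, water-saturated oil and dry oil over buffer, using narrow vials matching your cell's material and oil depth. Haze, a modulus that never plateaus and tension matching a particle-free blank together suggest sediment. If water promotes settling, start dry and interpret only times before deposition.

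Ellipsometry measures the film in place, and diamond has strong optical contrast with both liquids. The difficulty is getting the beam through the oil, so ask the manufacturer now about light guides or a cell with windows normal to the beam. Match the oil's starting water content to your rheology, measure the bare interface, then follow three separate films for 20 hours. Report adsorbed amount with its model uncertainty, since fitted thickness and refractive index are correlated. If bulk scattering interferes, gently exchange the upper phase for clean oil after ageing, checking by rheology that the film survives.

Give that one week to produce a stable baseline. If it doesn't, make cryo-SEM your main measurement. Count particles per area in randomly chosen fields from at least three preparations, and use cross fractures to check for multilayers. Ask the facility about a trial freeze early, because ethylhexanol won't sublime away like ice and you'll depend on the fracture exposing the interface.

Absorbance becomes worthwhile if the films are many layers thick or you can use a very shallow oil layer. At 1 mm, a monolayer would remove roughly 12%. Include a control with water-saturated oil and no buffer layer, and treat the result as an upper bound, since settled particles count too.

Each 10 mL fill uses about 8 mg, so you can run eight and still keep over half the batch.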